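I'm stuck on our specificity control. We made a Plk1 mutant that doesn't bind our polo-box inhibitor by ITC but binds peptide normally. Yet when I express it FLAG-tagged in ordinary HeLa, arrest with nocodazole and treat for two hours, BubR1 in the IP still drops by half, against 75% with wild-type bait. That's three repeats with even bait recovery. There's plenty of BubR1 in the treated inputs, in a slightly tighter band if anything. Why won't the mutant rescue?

My best bet is that the drug is inhibiting endogenous Plk1, and your mutant is losing its docking sites as a result. Plk1 docks on BubR1 at CDK1-phosphorylated T620 and also helps activate CDK1, so inhibiting it probably erodes that priming, even in nocodazole. The tighter BubR1 band fits loss of its mitotic hyperphosphorylation.

This may not hold in every setup, so check by reblotting your IPs for slow-migrating, phosphorylated PBIP1/CENP-U, which Plk1 primes itself. Normalized to bait, it should fall with wild-type and hold with the mutant. If so, make it your readout. Check its shifted form in the inputs too, and shorten treatment or lower the dose if that fades.

The other main possibility is that cells are slipping out of mitosis, or an off-target effect is reducing T620 phosphorylation. Either would also tighten the band.

To separate these, deplete endogenous Plk1 with a 3′ UTR siRNA for 24 to 48 hours and express siRNA-resistant wild-type or mutant at near-endogenous levels. Collect by shake-off and add 10 µM MG132 with the drug to hold cells in mitosis. Check the BubR1 shift, pT620 if you can, cyclin B1 and phospho-H3.

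A quicker discriminator is to add compound to untreated mitotic lysates containing phosphatase inhibitors. If wild-type loses BubR1 and the mutant holds it, the mutant is resistant and your cellular loss is indirect. The gap between 50% and 75% may already be rescue of the direct effect. If loss persists after replacement in firmly mitotic cells, suspect an off-target effect and test an inactive analogue.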